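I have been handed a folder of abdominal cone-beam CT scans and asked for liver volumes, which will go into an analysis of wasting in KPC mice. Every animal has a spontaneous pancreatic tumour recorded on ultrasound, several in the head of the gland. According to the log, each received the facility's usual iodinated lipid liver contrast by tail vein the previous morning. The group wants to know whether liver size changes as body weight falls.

The standard route is to grow a region through all bright voxels connected to the liver, but here that could count tumour as liver. I need the product name first. If it is Fenestra LC, it accumulates in spontaneous KPC tumours, fibrotic and poorly perfused though they are, and by 24 hours some patches are about as bright as liver. A tumour touching a lobe could therefore hide liver shrinkage.

I will outline the tumour before measuring anything. With liver and spleen as my high references and kidney as my low one, I will look for an uneven mass where ultrasound places it. I will follow its shape, include its dim parts, and exclude that whole outline from the liver mask. Liver volume is then the remaining voxel count multiplied by voxel volume. Rescanning later in the week would not avoid the problem, since tumour enhancement can last six days or more.

Evidence for this uptake is thin and offers no Hounsfield cutoff. At the next necropsy I will scan excised tumour beside liver, spleen and kidney.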